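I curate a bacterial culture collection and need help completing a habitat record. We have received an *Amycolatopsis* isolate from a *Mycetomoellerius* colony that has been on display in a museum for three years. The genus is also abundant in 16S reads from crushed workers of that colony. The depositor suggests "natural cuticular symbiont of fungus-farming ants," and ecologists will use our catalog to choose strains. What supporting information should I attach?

For now, write "isolated from a captive colony; natural association and body site unknown." Captive attines can take on cuticular *Amycolatopsis*, and even *Pseudonocardia*, that wild members of their species lack. Plentiful reads fit that history equally well. Should the depositor point to years of strain fidelity in *Acromyrmex*, explain that it does not transfer across genera.

To support the stronger label, proceed in this order.

1. Ask for workers preserved when this colony was dug up, plus young workers and foragers fixed on site from several other nests.
2. Have their propleural plates and guts sequenced separately, without culturing and with blanks. Crushed wild ants will not do. Several attine lineages hold *Pseudonocardia* in the gut that closely matches the surface form, so you cannot assume a location for your genus either.
3. Accept a natural cuticular association for the genus if wild plates consistently contain it. Linking your particular isolate requires strain-level comparison.
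4. If ample wild plates lack it while display workers' plates have it, record "probably acquired in captivity" and name the population checked.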